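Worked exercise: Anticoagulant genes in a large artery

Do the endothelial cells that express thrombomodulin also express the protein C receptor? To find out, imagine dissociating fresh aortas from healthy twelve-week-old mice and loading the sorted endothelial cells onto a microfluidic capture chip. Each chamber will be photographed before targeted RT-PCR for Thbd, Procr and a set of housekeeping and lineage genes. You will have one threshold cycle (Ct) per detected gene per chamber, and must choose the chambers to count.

Collect smooth muscle cells from the same digest, so that you can judge their marker, Myh11, by its level. Targeted single-cell RT-PCR detects Myh11 throughout freshly isolated mouse aortic endothelium, far more weakly than in muscle. The customary rejection of every cell bearing a foreign marker would leave nothing to count. The signal's origin is uncertain, and alone it proves neither a double capture nor a change of identity.

Assay both populations with intron-spanning primers to avoid amplifying genomic DNA. Accept chambers that visibly hold one cell and express the reference genes Gapdh and Hprt. Because sorting leaves contaminants, remove cells with unrelated markers, such as the leukocyte gene Ptprc.

Next, plot Myh11 Ct for cells expressing the endothelial marker Cdh5 beside the muscle values. A higher Ct means less transcript. If most candidates have no Myh11, use strict exclusion after all. Mark any that overlap the muscle as ambiguous. If most are faintly positive and stand well apart, calculate:

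Cutoff = (median candidate Ct + median smooth muscle Ct) / 2.

This is a starting value, since there is no validated threshold, and it must fall in a clear gap. Retain Cdh5-positive cells whose Myh11 is undetected or whose Ct exceeds it, and reject cells strongly expressing both lineages' genes. Filtering does not remove any RNA carried over with the retained cells.

Recalculate the share expressing both Thbd and Procr with the cutoff one or two cycles higher and lower. Describe any conclusion that changes as cutoff-dependent.

Finally, confirm identity using further muscle genes that your reference cells actually express. Lgr6 and Mrgprf suit these healthy aortas, although Lgr6 is lower in atherosclerosis and some other vessels. If those genes are low or absent and endothelial Gpr116 and Eltd1 are expressed, report the retained population as endothelium. If it fails that test, set it aside as ambiguous.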